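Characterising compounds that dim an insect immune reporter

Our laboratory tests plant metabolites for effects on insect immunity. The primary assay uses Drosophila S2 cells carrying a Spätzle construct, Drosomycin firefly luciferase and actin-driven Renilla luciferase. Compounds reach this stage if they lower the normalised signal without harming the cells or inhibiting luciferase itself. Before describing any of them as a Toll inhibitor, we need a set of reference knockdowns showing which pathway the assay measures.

The customary validation demands that Relish dsRNA leave the signal intact, and this can fail a perfectly good assay. Spätzle-driven Drosomycin activity in S2 cells depends on both Dorsal and Relish, even though the upstream Imd components tested are dispensable.

1. **Judge the assay by upstream knockdowns.** Require MyD88 dsRNA to block induction and Imd or Kenny dsRNA to spare it. This choice matters most, because Relish cannot distinguish the pathways here.
2. **Calibrate each cell stock.** Expect strong losses with MyD88, Dorsal and Relish, and little change with Dif, PGRP-LC, Imd, Tab2 and Kenny. Findings elsewhere are mixed, so verify all eight yourself.
3. **Transfect everything together.** Combine dsRNA, reporter, normaliser and Spätzle construct, then read at about 48 hours. Include induced and uninduced GFP dsRNA wells to define full induction and its complete loss.
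4. **Normalise the readings.** With R as firefly divided by Renilla, percent activity is 100 × R(knockdown) / R(induced GFP). The ratio corrects for differences in transfection.
5. **Prove that the Imd-side dsRNAs are active.** They should suppress an Attacin A reporter given heat-killed E. coli for four hours, since an inactive reagent would also spare Drosomycin. If they reduce the Spätzle response too, investigate unintended Imd stimulation.
6. **Test proposed compound targets genetically.** If silencing one raises the reporter, co-silence MyD88 or Imd to learn which adaptor the rise needs. This does not establish order, because a downstream inhibitor may restrain basal signalling.
7. **Confirm in flies with and without infection.** Measure several target genes, because their responses can diverge. Adults rely mainly on Dif for Toll output, so the cell pattern does not transfer.
8. **Recalibrate after changing promoter or stimulus.** This includes switching to constitutively active Toll, because the expected pattern concerns only Spätzle and Drosomycin.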